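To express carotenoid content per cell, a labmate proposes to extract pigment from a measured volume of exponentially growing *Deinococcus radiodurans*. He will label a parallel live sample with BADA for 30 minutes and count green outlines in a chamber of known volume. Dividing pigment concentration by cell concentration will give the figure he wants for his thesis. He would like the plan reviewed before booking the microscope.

The cell count needs one change, which is to add Nile Red. In live, exponential cells of this species, his BADA pulse can leave septa invisible while labeling the outer wall. Two sisters then share one outline and are counted once. The extract still contains pigment from both, so carotenoid per cell comes out too high. Each affected pair contributes half its true count, but he cannot simply double the total, because not every outline need be such a pair.

He should start the counting sample in TGY2x with 31 µM BADA, agitating at 30 °C. At 15 minutes he should add 15 µM Nile Red, and at 30 minutes rinse in medium and image without delay, accounting for any volume change. The pigment sample should be harvested at the same time from cells grown alongside.

Nile Red stains membranes and exposes the partitions that BADA misses. Its poorer signal-to-noise makes it worth inspecting apart from the green. I would approve the plan with the denominator taken from cells delimited in the red channel.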